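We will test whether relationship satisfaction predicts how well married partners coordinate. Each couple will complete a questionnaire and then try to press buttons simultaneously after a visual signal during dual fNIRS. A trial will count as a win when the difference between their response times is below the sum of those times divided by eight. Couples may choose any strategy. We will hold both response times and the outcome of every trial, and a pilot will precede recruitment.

Win rate will not serve alone as the outcome. Racing to the signal often wins, and waiting enlarges the margin, so an association with satisfaction could reflect choice of pace. Because findings vary among laboratories, we will first examine our pilot's response time (RT) distributions, raw gaps and wins. Rescoring racers from different couples together will estimate how often speed succeeds without adjustment to a spouse.

If racing is rare or seldom succeeds, we will retain the scoring and report its frequency. Otherwise, we will try awarding wins when |RT1 − RT2| < (A1 + A2)/8, where A = (exp(RT) − 1)/2.5 below 1.6 s and A = RT otherwise, with RT in seconds. Couples will hear that fast responses make the task harder, but will not learn the formula or breakpoint. This variant has been used with men in dual fMRI and its benefit is not established, so we will pilot it before adoption.

Under either rule, we will report satisfaction against raw gaps and RTs together. Extra wins among slower couples without smaller gaps will not be interpreted as closer synchrony.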